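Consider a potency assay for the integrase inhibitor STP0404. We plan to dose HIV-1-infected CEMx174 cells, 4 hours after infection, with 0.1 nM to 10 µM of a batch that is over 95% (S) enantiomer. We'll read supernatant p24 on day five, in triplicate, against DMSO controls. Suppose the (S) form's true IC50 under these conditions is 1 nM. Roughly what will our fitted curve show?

STP0404 is an allosteric integrase inhibitor. It binds the pocket used by the host protein LEDGF/p75 and causes integrase to multimerise abnormally, so that newly made virions mature incorrectly and are poorly infectious. Those particles still contain p24, and cells infected by our inoculum can still release them. Over five days, however, the virus goes through several rounds of replication, and most of the p24 in DMSO controls normally comes from that spread. Dosing at 4 hours puts the drug in place well before the first progeny assemble, so our readout captures its action.

We might wonder whether the other enantiomer will shift the curve. If it is inactive and makes up less than 5% of the batch, each nominal 1 nM contains more than 0.95 nM of the (S) form. The apparent IC50 then rises to at most 1/0.95, or about 1.05 nM. If it has some similar activity, the shift is smaller still. To matter, it would have to be far more potent than the (S) form or strongly antagonise it, and we have no reason to expect either from the mirror image of a ligand that fits a chiral pocket. A 5% shift is well within the scatter of triplicate infections, whose fitted IC50 values can easily differ roughly twofold between runs.

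We should therefore see a sigmoidal fall in p24 against log concentration. With a Hill slope near one, p24 would be roughly 90% of control at 0.1 nM, 50% at 1 nM and 10% at 10 nM, and a steeper slope would narrow that transition. From about 100 nM upwards, the curve should lie on a low plateau set by first-round production and any residual inoculum. Our DMSO controls will anchor the top of the fit, and the fitted IC50 will be about 1 nM.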